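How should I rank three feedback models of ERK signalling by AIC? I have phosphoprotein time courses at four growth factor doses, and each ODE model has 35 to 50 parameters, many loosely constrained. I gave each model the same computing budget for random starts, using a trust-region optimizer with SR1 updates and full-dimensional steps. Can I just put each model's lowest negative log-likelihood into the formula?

First make sure each minimum is reached repeatedly, since a missed optimum can reverse your ranking. Refit with each subproblem solved in the plane of the gradient and Newton direction, substituting the lowest-eigenvalue eigenvector for the latter when the Hessian is indefinite. Exact full-dimensional steps usually succeed less often per gradient evaluation, probably because they follow Hessian errors, including SR1's unhelpful negative curvature. Experience is mixed, so try both from identical starts, comparing runs within two negative log-likelihood units of that model's best, in total and per gradient evaluation. Then calculate AIC.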